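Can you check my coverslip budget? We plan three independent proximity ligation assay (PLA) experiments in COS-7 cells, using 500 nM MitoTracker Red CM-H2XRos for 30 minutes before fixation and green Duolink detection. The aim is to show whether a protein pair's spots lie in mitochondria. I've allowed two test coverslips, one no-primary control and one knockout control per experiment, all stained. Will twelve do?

The thing I check in such plans is whether a locating stain shares cells with an assay it might weaken. This dye can leave fewer PLA spots to detect, by a route that isn't understood. That becomes a problem when the number of spots is the result, and it would then double your coverslips.

Your result is their position, however, and this loading leaves enough spots to show where they are. One stained set per experiment is sufficient, so twelve will do. Load the cells alive, fix them, and process each experiment's four coverslips together. Then overlay spots and mitochondria in single optical planes, since projections can make objects at different depths seem to coincide.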